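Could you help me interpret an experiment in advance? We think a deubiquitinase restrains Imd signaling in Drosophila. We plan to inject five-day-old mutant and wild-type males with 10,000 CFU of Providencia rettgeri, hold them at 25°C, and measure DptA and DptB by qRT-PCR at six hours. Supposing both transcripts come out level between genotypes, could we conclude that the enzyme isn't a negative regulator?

You are looking for an increase on top of a response that is already being driven hard. Any output near its maximum can report that a system is on while saying little about how much harder it is being pushed. An output fed by two inputs can also conceal a change in one.

Your heavy inoculum may leave the Diptericins no room to rise, though that explanation is unproven. The error would run toward finding no difference, and you could discard a real regulator.

So no, you couldn't conclude that. Six hours after this challenge, Diptericins can completely miss the loss of Pirk or Pickle, both established Imd inhibitors, while Attacin D (AttD) reveals it. Make AttD your primary readout, express it relative to infected wild type, and include unchallenged flies of each genotype. It depends on Imd alone in this infection, but that can change with the stimulus, and added Toll input can hide a regulator that represses only transcription driven by Relish alone.

Results differ between labs, so inject a pirk mutant alongside. If its AttD exceeds wild type and your mutant's doesn't, your negative result carries some weight. If even the pirk mutant stays level, change transcripts or try a weaker challenge before concluding anything.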